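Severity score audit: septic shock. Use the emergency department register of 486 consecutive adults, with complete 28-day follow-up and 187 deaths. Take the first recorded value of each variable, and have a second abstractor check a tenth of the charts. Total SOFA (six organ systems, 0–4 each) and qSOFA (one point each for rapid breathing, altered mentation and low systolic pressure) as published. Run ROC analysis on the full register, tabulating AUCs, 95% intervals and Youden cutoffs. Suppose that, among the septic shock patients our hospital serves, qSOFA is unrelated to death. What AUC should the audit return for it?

Let's start with what the AUC measures. We pick one patient who died and one who survived, and ask how often the one who died had the higher qSOFA, counting ties as half. If qSOFA is unrelated to death, both scores come from the same distribution, so wins and losses balance. With only four possible scores, and shock patients probably bunched towards the top, we get many ties, but these leave the balance intact.

We might worry that we are analysing and evaluating the score in the same patients, and so rewarding chance patterns. For that to inflate the AUC, we would have to learn something from these data, such as which variables to include or how to weight them. Here the items, thresholds and weights are all fixed as published, so chance is as likely to push the AUC down as up. We should just specify beforehand that higher scores predict death, so the software cannot flip the direction.

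The Youden cutoff is chosen from the data, so its sensitivity and specificity will look slightly flattering. With only three useful splits, we would expect a spurious Youden index of roughly a few hundredths. Choosing that point does not change the area under the curve.

Now we can size the noise. With 187 deaths and 299 survivors, the null variance before ties is 487 divided by (12 × 187 × 299), giving a standard error of about 0.027. Ties reduce that a little, to roughly 0.025. Consecutive enrolment and complete follow-up give us good reason to treat the register as representative of the population we asked about.

So we should expect an AUC of about 0.50, with a 95% interval of roughly 0.45 to 0.55 if the estimate lands in the centre. An observed 0.47 or 0.53 would be unremarkable, and the accompanying Youden cutoff would have no prognostic value.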